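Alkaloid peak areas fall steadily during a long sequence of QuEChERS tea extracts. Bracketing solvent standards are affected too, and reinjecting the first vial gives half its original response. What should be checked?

My best bet is tea matrix building up in the ion source, assuming this is LC-MS/MS. Since solvent standards fall too, degradation in the extracts alone won't explain it.

Inject a freshly prepared standard, then infuse tune solution and compare with your last good result.

- If both are low, clean the spray shield, cone or transfer capillary, and check the spray needle. If that fails, the front ion optics may need cleaning.
- If only the injection is low, retained matrix may be bleeding off the column and suppressing ionization. Flush with strong solvent to waste and replace the guard. If it stays low, check for leaks and verify the injection volume.
- If both are normal, reinject an old standard. A low result suggests degradation or adsorption in the vials, so try a cooled tray and polypropylene vials. A normal result means the instrument recovered while idle, which can indicate charging of dirty optics.

For the rerun, divert the first minute and the column wash to waste, extend the high organic wash, and dilute extracts fivefold if your LOQ allows. Otherwise, cation exchange SPE gives much cleaner tea extracts. Use labeled internal standards, bracket every six to ten samples, and repeat everything after the last passing bracket.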